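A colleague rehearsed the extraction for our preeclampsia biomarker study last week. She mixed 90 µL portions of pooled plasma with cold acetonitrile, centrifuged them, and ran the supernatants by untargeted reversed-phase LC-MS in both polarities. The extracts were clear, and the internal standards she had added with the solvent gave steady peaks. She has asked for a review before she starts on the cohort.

Clear extracts and steady standards do not prove good recovery. Native metabolites may precipitate with carrier proteins that the standards never had time to bind. She should repeat the rehearsal, vortexing 10 µL of 10% formic acid into each 90 µL of plasma before adding 400 µL of cold acetonitrile. Reaching 1% beforehand is essential, as weaker acid underperforms and acidifying her existing supernatants will not help. Expect larger peaks in both polarities and less scatter mostly in positive mode. Evidence is limited, so she should confirm this with five replicates of each preparation.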